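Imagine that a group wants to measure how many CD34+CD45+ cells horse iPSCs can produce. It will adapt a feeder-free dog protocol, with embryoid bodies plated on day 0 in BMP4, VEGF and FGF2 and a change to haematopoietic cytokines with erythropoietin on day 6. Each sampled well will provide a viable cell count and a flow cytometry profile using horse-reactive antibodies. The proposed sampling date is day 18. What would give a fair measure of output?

Begin with what a harvested well contains. If N(t) is its viable cell count on day t, and f(t) is the fraction of live cells carrying both markers, the yield is Y(t) = N(t) × f(t). Waiting for a crowded well raises N, but helps only if f does not fall proportionally faster.

In the dog protocol, f collapses. Double-positive cells arise mainly on days 6–7 and are undetectable by day 9, although CD45+ cells remain. Round cells accumulate until day 18 and become almost exclusively erythroid. The fullest wells thus give no measurable Y, and the canine harvest belongs on day 7.

Why the population disappears is less certain. The likely but untested account is a short, primitive-type wave of progenitors that rapidly turn erythroid. Another possibility is that the day 6 medium pushes maturation and prevents new progenitors from forming. Either would call for early collection, so the choice need not await an explanation.

The pattern is known for one canine protocol, seemingly in a single efficient line. For horse cells it tells us where to look, and the procedure follows from that.

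1. Because the window may last only about two days, sample daily on days 5–9. Include day 18 to judge the original proposal.
2. Because sampling consumes a well and wells vary, allot separate replicates to every day.
3. Because the targets might be floating or attached, pool the suspension with the dissociated layer.
4. Because dead cells and nonspecific binding inflate f, include a viability dye and isotype controls with the CD34 and CD45 stains.
5. Calculate Y for each well and compare days. This finds the window without distinguishing between its possible causes.

If Y never clears background, investigate staining and CD34 induction. Otherwise, keep day 18 only if it ties with the best day within replicate scatter. Failing that, measure output at the peak, adding wells whenever more cells are needed.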